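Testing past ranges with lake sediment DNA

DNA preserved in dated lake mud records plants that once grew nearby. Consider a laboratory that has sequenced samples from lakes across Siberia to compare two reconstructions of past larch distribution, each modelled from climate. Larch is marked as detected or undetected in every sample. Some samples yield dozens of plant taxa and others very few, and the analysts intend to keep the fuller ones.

Selecting samples by richness also selects places. If taxon-rich samples, including those lacking larch, come mainly from predicted-suitable areas while poor ones do not, exclusion removes easy true negatives and missed presences together. Sensitivity and precision may increase as specificity, the true skill statistic and AUC decline. This expectation is provisional, so compare predicted suitability between rich and poor samples within each detection class. Then use exclusion to test the comparison's stability. Set thresholds from modern data, score all samples, and increase the required taxon count stepwise towards ten while both classes remain plentiful. Trust a ranking that persists.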